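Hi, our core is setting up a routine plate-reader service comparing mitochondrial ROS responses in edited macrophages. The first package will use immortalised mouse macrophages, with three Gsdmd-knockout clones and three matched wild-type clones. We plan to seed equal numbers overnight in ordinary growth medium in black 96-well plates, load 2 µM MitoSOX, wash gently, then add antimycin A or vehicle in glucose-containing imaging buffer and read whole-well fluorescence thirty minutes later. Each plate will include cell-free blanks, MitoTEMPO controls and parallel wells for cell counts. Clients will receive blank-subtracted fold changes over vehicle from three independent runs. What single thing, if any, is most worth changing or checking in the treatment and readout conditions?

MitoSOX first accumulates in mitochondria according to membrane potential. Antimycin can lower that potential, but loading and washing precede treatment, so treated and vehicle wells of each clone begin with the same dye supply. Differences in loading or overnight growth between clones should largely cancel in their own fold changes, and the parallel counts will reveal unequal cell numbers.

During treatment, gasdermin D pores could in principle let dye or cell contents escape preferentially from wild-type cells. However, these macrophages are unprimed, glucose supports glycolytic ATP production, and exposure lasts only thirty minutes, making substantial pyroptosis unlikely. There is also no later wash to remove leaked dye or detached cells. Some oxidised probe may move to the nucleus and brighten on binding DNA, which limits the assay to a relative oxidation readout, but the modest loading concentration and MitoTEMPO controls are reasonable for that purpose.

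The reader then collects light from the whole well, including oxidised probe, buffer, plastic and cellular autofluorescence. Cell-free blanks leave the last of these in the result. This matters because a washed monolayer loaded with 2 µM MitoSOX can be dim under vehicle conditions, and that signal becomes the denominator of every reported value. For illustration, probe signals of one and four units represent a fourfold response, but one unit of cellular background reduces it to 2.5-fold. A clone that merely loads less dye would then appear less responsive. Replication would preserve that bias, and MitoTEMPO cannot separate autofluorescence from probe oxidation that it fails to suppress.

The main remaining risk is therefore a vehicle signal too close to background, although its size depends on the reader. Before launch, run one plate with unstained cells of each clone, with and without antimycin. If stained vehicle wells stand well clear of these, proceed unchanged; otherwise, optimise detection and use unstained cells as the blank.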